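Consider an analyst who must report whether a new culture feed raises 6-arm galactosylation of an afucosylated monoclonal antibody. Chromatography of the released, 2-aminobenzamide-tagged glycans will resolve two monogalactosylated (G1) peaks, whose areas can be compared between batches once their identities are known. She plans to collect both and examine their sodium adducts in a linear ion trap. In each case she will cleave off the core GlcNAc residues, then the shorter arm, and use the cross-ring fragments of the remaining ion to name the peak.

The batch comparison depends on interpreting each spectrum according to how the ion was made. The 1→6-linked fragment of 6-G1 loses 60, 90 and 120 Da at about 5:3.5:1 when the core departs last, but at about 4:6:1 when the 3-arm departs last, as in this plan. Treating the strongest loss as proof of 1→3 would count 6-arm galactose toward the wrong arm. Applying the core-last reference could also lead the analyst to divide a pure peak between two isomers. A workable procedure is as follows.

1. Prepare each fraction at 50 µM in 50:50 water/methanol containing 50 µM NaCl, and introduce it by nanospray.
2. Use helium, a normalized collision energy of 30–40%, an activation Q of 0.25, a 30 ms activation time and a 1 u isolation width.
3. From the doubly sodiated precursor, remove the core and then the shorter arm. Select the C-type ion at m/z 730, which has the branching mannose at its reducing end.
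4. Fragment it and measure m/z 670, 640 and 610, corresponding to the three losses.
5. Repeat with the shorter arm removed first and the core last.
6. Compare the pair of spectra with the table, requiring agreement in both columns.

| Isomer | Shorter arm last | Core last |
|---|---|---|
| 6-G1 | 4 : 6±1 : 1±0.5 | 5 : 3.5±1 : 1±0.5 |
| 3-G1 | m/z 640 at least five times each other peak | m/z 640 at least five times each other peak |

If the sample permits only one route, use that route's column. A fraction that fails to match stays unassigned. Before describing it as mixed, look for co-isolated fragments of equal mass and calibrate with known 6-G1 and 3-G1.

With the identities settled, divide the chromatographic area of 6-G1 by the total G1 area for each batch to obtain its share of that pool, and by the total glycan area to obtain its overall abundance. Compare those values between the old and new feeds.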